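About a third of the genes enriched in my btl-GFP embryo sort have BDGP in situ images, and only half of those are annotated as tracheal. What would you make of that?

That sounds like a good sort of a mixed population. Besides trachea and midline, btl reporters can label amnioserosa, lateral ectoderm and endoderm, which the sorter collects too. Still, only a small percentage of genes in BDGP are annotated as tracheal, so half is strong enrichment, and the partial image coverage is unsurprising. Annotations also miss weak tracheal staining, especially in broadly expressed genes.

Look through images for twenty or so of the others at your stage. Constructs may differ, so also image your embryos at high gain. A scatter of tissues is little cause for concern, whereas a cluster of strong hits in unlabelled tissue, such as yolk or haemocytes, suggests carryover, which tighter singlet and autofluorescence gates should reduce. Excluding labelled tissues, possibly including gut, may take another enhancer or a second label.

For a number to report, compare your tracheal fraction with that among all your detected genes with BDGP data. Unannotated candidates may be new tracheal genes, but check by in situ with a GFP co-stain before calling them tracheal.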